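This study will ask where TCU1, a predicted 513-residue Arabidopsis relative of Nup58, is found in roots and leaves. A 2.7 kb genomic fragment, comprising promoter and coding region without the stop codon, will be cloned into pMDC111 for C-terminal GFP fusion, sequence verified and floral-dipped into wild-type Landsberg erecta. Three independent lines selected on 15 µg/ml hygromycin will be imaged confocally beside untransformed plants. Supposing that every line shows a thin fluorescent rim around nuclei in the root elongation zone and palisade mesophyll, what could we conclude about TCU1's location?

Let's follow the fluorescence from the gene. The native promoter drives the transcript, and removing the stop codon joins TCU1 to GFP in a verified frame. Insertion sites can alter expression, but three agreeing lines make a peculiar insertion an unlikely explanation.

After translation, the fusion could stay intact, be clipped or misfold. Clipped GFP would spread through the cytoplasm and enter the nucleus. Even where a vacuole squeezes cytoplasm around the nucleus, we would then see a filled nucleus and a fluorescent cell outline. Degraded protein drops out of the image, and a faint dispersed pool could go unseen, so we are measuring where the fusion concentrates.

Could GFP spoil folding or assembly? It could, and wild-type plants cannot show us whether the fusion works. To mislead us about location, though, the tag would have to create a clean nuclear rim in both tissues. Failed assembly usually gives diffuse signal or aggregates, while a rim is just what we expect of a Nup58 relative. Mutant complementation would matter for a claim about function.

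Finally, the detector also collects light from chloroplasts and walls. Untransformed plants reveal that background, and elongating root cells lack the chloroplasts that can crowd around leaf nuclei.

We can therefore conclude that TCU1-GFP concentrates at the nuclear envelope in the root elongation zone and palisade mesophyll, and that native TCU1 very likely does too. This fits a nucleoporin, although these confocal images alone would not establish residence in the pores or distinguish the envelope's two faces.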